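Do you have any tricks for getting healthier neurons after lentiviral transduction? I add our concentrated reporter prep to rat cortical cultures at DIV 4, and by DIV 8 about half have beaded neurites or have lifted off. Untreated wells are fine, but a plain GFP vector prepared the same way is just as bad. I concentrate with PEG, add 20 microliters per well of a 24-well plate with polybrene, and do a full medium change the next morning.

Leave out the polybrene first. It is toxic to primary neurons, and VSV-G lentivirus infects them well without it. Since GFP is just as bad, your reporter is unlikely to be responsible.

I'd make three other changes, in this order:

- Stop doing the full medium change, which removes conditioned factors and can lift neurons. Leave the virus on and feed by half changes, or save half the conditioned medium beforehand and return it mixed with warm fresh medium.
- Use less virus. Twenty microliters of concentrate may be far more than you need, so try 0.5, 2 and 5 microliters, or an MOI of about 1 to 5.
- Reduce carryover, because PEG also precipitates serum proteins and producer cell debris. Filter the harvest at 0.45 microns before precipitation, respin the pellet briefly to remove all remaining liquid, and resuspend in PBS or Neurobasal.

One plate should separate these. Run untreated, polybrene only, medium change only, and the virus series plus your usual 20 microliters with neither polybrene nor a full change. Score health and expression at DIV 8, and take the lowest dose that labels enough cells, bearing in mind that synapsin-driven expression can take a week.

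If virus alone is still toxic at useful doses, pellet it through 20% sucrose at about 80,000 g for two hours, or switch to AAV if the reporter fits.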